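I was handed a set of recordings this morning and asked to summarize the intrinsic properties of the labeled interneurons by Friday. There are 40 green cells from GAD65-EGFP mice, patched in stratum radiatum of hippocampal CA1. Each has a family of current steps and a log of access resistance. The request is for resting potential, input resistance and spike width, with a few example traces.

Can I take green to mean interneuron? That becomes a problem with this line in the basolateral amygdala, where limited evidence suggests about a third of fluorescent cells are principal neurons, so each needs independent identification. These recordings come from CA1, however, where the line is known to label mainly interneurons derived from the caudal ganglionic eminence. The amygdala figure has no bearing on them.

I will proceed normally, dropping recordings with poor access, extracting the three measures, and summarizing them by cell and animal as EGFP-labeled CA1 interneurons.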